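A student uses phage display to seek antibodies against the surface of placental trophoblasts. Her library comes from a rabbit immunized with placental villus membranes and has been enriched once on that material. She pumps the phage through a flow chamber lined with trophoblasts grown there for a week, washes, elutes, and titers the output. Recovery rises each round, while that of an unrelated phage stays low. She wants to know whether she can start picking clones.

Question 1. Do her titers demonstrate binding to the cell surface?

They do not. Tissue membranes can include extracellular matrix, and trophoblasts deposit matrix in the chamber. Phage recognizing it could dominate her pool while producing exactly these titers. The unrelated phage measures only nonspecific retention.

Question 2. How should she redesign the selection?

She should grow trophoblasts in a second chamber, let matrix accumulate, and remove the cells without enzymes, using brief exposure to 0.5% Triton X-100 and 20 mM ammonium hydroxide. After rinsing, confirming that matrix remains, and blocking, she should incubate her starting library there and send only unbound phage to live cells. Every round needs this step, beginning with round one. Purified collagen would present too few of the matrix antigens.

Question 3. Which measurement tells her when to pick?

She should calculate (cell output/cell input) ÷ (matrix output/matrix input). Values below one indicate that matrix binding dominates. She can pick once the ratio is well above one and cell recovery clearly beats the control. Because this procedure is extrapolated from limited yeast work, she should test each clone in both chambers.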